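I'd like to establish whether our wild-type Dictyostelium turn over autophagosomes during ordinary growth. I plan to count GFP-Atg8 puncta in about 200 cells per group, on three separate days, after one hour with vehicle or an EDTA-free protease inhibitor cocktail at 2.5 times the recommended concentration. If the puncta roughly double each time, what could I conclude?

You are inferring a pathway's activity from the effect of blocking it, which goes wrong if the treatment also moves the signal by another route. Two hours of concanamycin B probably does that, since it can shift counts in cells that make no autophagosomes. This is why a new treatment is timed between the start of wild-type accumulation and the start of a response in an autophagy-null strain.

For your doubling to be such an artefact, the treatment would have to add many puncta without autophagy. But one hour of that cocktail, at that strength, leaves autophagy-deficient Dictyostelium almost unchanged while roughly doubling wild-type counts. Your conditions already lie within the window.

Go ahead, and read a reproducible doubling as autophagic flux. For each day, calculate log2 of the treated mean over the vehicle mean, which would be about 1. Report both means and their difference too, and describe the flux as relative, since inhibition may be partial.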